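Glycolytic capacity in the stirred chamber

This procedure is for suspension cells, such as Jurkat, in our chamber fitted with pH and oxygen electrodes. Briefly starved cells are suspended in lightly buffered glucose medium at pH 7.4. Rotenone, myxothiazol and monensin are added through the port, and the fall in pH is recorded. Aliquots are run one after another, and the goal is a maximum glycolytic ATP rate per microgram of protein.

1. Pair every glucose run with a glutamine-only run and a pyruvate-only run from the same harvest, including all three drugs. Stopping respiration does not guarantee that all remaining acid comes from glycolysis, and an electrode cannot tell its source. Allow for a sugar-free signal of very roughly a sixth of the glucose signal. That expectation has a narrow basis and may not fit this chamber.
2. Stagger the aliquots so that starvation, additions and reading windows match. The trace before the additions is an inadequate control, since the background may emerge only afterward.
3. Record a run without cells and subtract its slope. This removes drift, although it misses anything that depends on cells.
4. Titrate each medium with known acid at the working volume, and divide the slope by the pH change per amount of H⁺. This makes proton production comparable between media.
5. Check that mitochondrial oxygen consumption has stopped. The usual respiratory deduction, about 0.95 times that rate with glucose, is then zero and cannot account for the sugar-free slope.
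6. Count one ATP per proton and normalize to protein, obtaining G for glucose and B for each control. Log G, B and B/G. Mark B as apparent, because it does not demonstrate glycolysis, and the conversion is fully validated only for glucose with negligible growth.
7. Work out G − B for each harvest, and compute total capacity and flexibility with and without B. Rely on findings common to both versions, because equal background across fuels is only an assumption. Never deduct B from rates recorded before the drugs.
8. When an absolute rate is needed, sample lactate at both ends of the reading window in glucose and glutamine runs. Pyruvate is unsuitable because it can yield lactate without acidifying. Subtraction gains support if acid outruns lactate by about B with glucose, and loses it if they match.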